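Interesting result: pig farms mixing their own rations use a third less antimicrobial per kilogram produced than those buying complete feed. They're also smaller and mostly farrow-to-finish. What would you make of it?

I wouldn't credit home mixing yet. First check that use is captured equally in both groups. If your figures come mainly from mills, you will miss premix and powders that home mixers get from vets or distributors, which could produce the whole gap. Compare your figures with dispensing records and medicine books on perhaps ten farms per group, including water medication and injections.

If the gap survives, production type is my leading explanation. Farrow-to-finish herds buy and mix fewer pigs, so often face less disease. They also spread their weaner treatments over full slaughter weight, whereas farms selling weaners look heavy users per kilogram. Compare farrow-to-finish farms of similar size, ideally by age group. If few of them buy complete feed, regression can't reliably separate feed source from production type.

Drug choice could also contribute, since a tetracycline course weighs far more than many alternatives. Recalculate using defined daily doses per animal time at risk, and plot individual farms to see whether a few heavy users drive the difference.

A gap that persists would be worth pursuing. Home mixers may use coarser or lower-protein diets that help gut health, or medicate smaller batches, so ask about weaner rations, zinc oxide and treatment length. Until then, report it as lower recorded use, with a confidence interval.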